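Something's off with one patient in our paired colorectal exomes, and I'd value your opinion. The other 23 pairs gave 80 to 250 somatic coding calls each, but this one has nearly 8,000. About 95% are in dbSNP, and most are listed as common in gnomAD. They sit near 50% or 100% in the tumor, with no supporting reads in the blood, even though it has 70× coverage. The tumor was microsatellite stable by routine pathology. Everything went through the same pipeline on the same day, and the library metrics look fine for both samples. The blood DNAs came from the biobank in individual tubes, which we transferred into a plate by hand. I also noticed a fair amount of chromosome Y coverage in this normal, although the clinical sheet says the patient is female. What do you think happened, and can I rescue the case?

The normal almost certainly belongs to someone else, most likely through a tube mix-up during plating or at the biobank. Your 8,000 calls are largely the patient's inherited variants that an unrelated man doesn't share. The case should be rescuable.

- Run Somalier or Picard CrosscheckFingerprints across all 48 BAMs, and confirm that the tumor looks female. A reciprocal swap within this set is unlikely because the other pairs work, but one man's blood could have been pipetted twice.
- Check the original tube's label against the plate map, then test it against the tumor by STR or SNP profiling. If it matches, the error came at plating or later, and you can sequence a new library from it.
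- If the tube is also wrong, notify the biobank and request another aliquot, or use normal tissue from the resection margin. Ask about a previous allogeneic stem cell transplant, since her blood would then carry the donor's genotype and you would need tissue.

Fingerprint any replacement before sequencing it. If none exists, run tumor-only calling with a panel of normals and a gnomAD cutoff around 0.1%, retaining known hotspots. That will recover the main drivers, but leave the case out of burden and signature comparisons. Don't just filter the existing calls and treat them as paired, because her private germline variants will remain.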